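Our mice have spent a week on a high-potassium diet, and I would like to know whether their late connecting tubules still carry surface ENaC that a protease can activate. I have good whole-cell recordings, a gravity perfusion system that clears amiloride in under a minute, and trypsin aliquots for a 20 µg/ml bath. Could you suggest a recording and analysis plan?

Let the clock decide when you measure. Trypsin's effect is transient, usually greatest around minutes 3–5, so late measurements miss part of it. Meanwhile, these cells gain current even in plain bath, which exaggerates an uncorrected ratio.

Run uninterrupted two-minute amiloride on/off cycles. Express the blockable current three minutes into trypsin relative to its value one minute before the switch. From that ratio, take away the mean obtained in potassium-fed animals' cells from the same segment given only a buffer change. The timing is not widely validated, so check it beforehand and make any shift for all groups.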